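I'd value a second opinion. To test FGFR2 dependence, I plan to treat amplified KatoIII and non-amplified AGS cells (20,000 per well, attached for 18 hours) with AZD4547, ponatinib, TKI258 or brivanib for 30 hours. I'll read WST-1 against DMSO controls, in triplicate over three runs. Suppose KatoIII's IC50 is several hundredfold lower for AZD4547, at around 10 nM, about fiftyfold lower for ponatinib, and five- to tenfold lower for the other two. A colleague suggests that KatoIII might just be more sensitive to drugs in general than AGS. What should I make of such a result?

I'd first ask what general drug sensitivity predicts. A more fragile line might shift by a fewfold across all four compounds. That could account for part of the five- to tenfold differences, but hardly several hundredfold. The shifts also follow the pharmacology: selective AZD4547 gives the widest window, potent but promiscuous ponatinib comes next, and the weaker multikinase inhibitors give the narrowest. An IC50 of 10 nM fits FGFR2 inhibition, whereas the implied micromolar value in AGS fits off-target effects.

Could the abundant receptor use up the drug? Assuming 100 µL, 10 nM supplies about 6 × 10¹¹ molecules. At roughly a million receptors each, 20,000 cells offer 2 × 10¹⁰ sites, only a few percent of that. Any depletion would make KatoIII look less sensitive anyway.

Then I consider timing. Thirty hours is only about one doubling, and dense AGS wells could approach WST-1 saturation. That might distort the IC50s by a fewfold, but it wouldn't produce such compound-specific gaps. It does mean that I can't distinguish death from arrest or reduced metabolism.

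I'd take the result as good evidence that KatoIII depends on FGFR signalling, most plausibly through its amplified FGFR2. General sensitivity doesn't explain it. An unrelated cytotoxic drug would answer your colleague directly, and loss of phospho-FGFR2 and phospho-ERK near 10 nM would strengthen the mechanism, but I'd expect the conclusion to hold.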